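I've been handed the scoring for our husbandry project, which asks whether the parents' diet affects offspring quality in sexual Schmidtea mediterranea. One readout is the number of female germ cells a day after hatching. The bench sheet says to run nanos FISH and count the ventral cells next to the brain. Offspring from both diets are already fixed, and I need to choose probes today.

What would I actually be counting? Only about two fifths of the nanos cells there express piwi-1. The others are probably somatic, so I'd overshoot roughly 2.5-fold, although dorsolateral male counts would be fine. Diet might shift either population, so I need piwi-1 alongside nanos in both groups. After checking that nearby neoblasts stain well, I'll count nuclei surrounded by both signals in individual slices and list nanos-only cells separately. Could klf4l do instead? No, requiring it would cost me almost half the female germ cells.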